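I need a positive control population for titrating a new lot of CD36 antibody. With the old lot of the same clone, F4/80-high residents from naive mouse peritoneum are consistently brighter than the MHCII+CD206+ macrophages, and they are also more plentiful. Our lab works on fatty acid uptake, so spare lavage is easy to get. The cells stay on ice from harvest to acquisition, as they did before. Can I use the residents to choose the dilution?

Your cells stay cold throughout, and antibody binding under those conditions is exactly what you want to measure, so use the residents. Cold CD36 brightness misleads when it is used to predict fatty acid uptake at 37 °C, where MHCII-high cells gain surface receptor and the dimmer subset takes up more. Your titration involves no such prediction.

Stain equal cell numbers with twofold antibody dilutions and Fc block. Gate live residents, compare them with a CD36-negative population, and choose the lowest concentration that gives maximal separation.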